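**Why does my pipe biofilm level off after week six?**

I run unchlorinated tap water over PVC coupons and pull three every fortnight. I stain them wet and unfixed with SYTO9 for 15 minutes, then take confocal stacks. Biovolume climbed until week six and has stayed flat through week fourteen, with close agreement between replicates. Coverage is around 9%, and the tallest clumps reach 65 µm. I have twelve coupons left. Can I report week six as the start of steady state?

**Best answer**

Not yet. Open XZ and YZ sections through your largest clumps at every time point and look for bright shells around dark cores, which projections hide. Even sparse, thin biofilms pack their cells into clusters that may stain only outside. Biovolume can then stay flat while cells multiply severalfold. Your replicates would all share that bias.

Split each remaining coupon and image one half. Sonicate the other for about three minutes in filtered, dechlorinated water, then scrape, rinse and pool. Count total and intact cells by flow cytometry (SYBR Green I without and with propidium iodide). Measure intracellular ATP as total ATP minus ATP in a 0.1 µm filtrate. Multiply concentrations by pooled volume and divide by sampled area.

If these rise while clumps look hollow, base the trend on them and call biovolume a lower bound. If they also level off, you have support for a plateau over those dates.

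Poor dye penetration is the likely cause of dark cores, but attenuation or real cavities are possible. Test whether longer staining brightens them.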